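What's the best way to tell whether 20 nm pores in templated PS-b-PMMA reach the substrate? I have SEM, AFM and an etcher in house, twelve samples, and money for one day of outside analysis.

I'd etch through the pores into the substrate, strip the polymer and look for pits by SEM. Pits show which pores were open across a large area, whereas top-down SEM can't reliably see a thin floor and an AFM tip may not reach the bottom.

- Cleave pieces from all twelve samples after PMMA removal, and image the pores first.
- Give them either no oxygen descum, one just long enough to clear any brush, or twice that. Needing more than the brush time suggests a residual PS plug. If none opens, try five and ten times, checking that the mask survives. With PS-wetting walls, an oxide floor that stays PMMA-wetting despite a styrene-rich brush can collect its own PMMA layer, with tens of nanometers of PS above it.
- Etch about 10 nm into the substrate, using fluorocarbon chemistry for oxide or a fluorine-based etch for silicon. Include a known open film and an unpatterned PS film as controls.
- Strip in oxygen plasma and compare pit and pore counts over a few hundred sites. Fluorocarbon etches can punch through very thin residues, so keep the etch short and check relative pit depths by AFM.

Spend the outside day on FIB cross-sections with TEM or STEM, expecting about three samples: your best, worst and a borderline one, all unetched. Ask for low-temperature ALD alumina beforehand to support and outline the pores, and a cut slightly angled to the rows so that some are sliced centrally.

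If that isn't available, book high-resolution, low-voltage SEM of cleaved edges, which covers more samples but may miss the thinnest residues.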